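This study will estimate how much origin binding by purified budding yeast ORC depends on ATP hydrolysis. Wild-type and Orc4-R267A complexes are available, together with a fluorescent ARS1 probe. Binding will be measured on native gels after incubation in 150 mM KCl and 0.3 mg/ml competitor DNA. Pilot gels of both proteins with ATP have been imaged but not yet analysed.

A simple mutant-to-wild-type ratio would wrongly credit hydrolysis with most of the binding. At this stringency, R267A lacks the approximately sevenfold ATP stimulation of wild type, a defect that milder footprinting does not reveal.

The primary outcome will therefore be wild-type binding with ATPγS divided by wild-type binding with ATP. We will measure each as shifted/(shifted + free), using the single-ORC band on the same gel below saturation. A ratio near one will indicate that binding tolerates suppressed hydrolysis. Any deficit confined to the mutant will be reported as a separate binding defect.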